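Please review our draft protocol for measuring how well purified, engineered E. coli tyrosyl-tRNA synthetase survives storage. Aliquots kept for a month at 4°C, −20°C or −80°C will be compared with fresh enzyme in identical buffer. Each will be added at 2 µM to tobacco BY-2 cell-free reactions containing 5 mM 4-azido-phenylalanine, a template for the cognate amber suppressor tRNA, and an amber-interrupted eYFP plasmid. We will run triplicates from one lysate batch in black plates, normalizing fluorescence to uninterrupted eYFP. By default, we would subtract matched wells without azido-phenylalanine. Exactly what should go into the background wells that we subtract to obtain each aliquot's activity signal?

We want the fluorescence that depends on the added synthetase, so our background should contain everything that glows without it. That includes lysate autofluorescence, amber readthrough by plant tRNAs, and any charging of the suppressor by lysate enzymes.

Does omitting azido-phenylalanine give us that? Those wells still contain 2 µM synthetase, suppressor tRNA and the natural amino acids. Engineered tyrosyl-tRNA synthetases often retain some activity toward tyrosine or phenylalanine, especially when their intended substrate is absent and cannot compete. Our default blank could therefore make full-length eYFP in amounts that depend on how much enzyme survived. We would be subtracting part of the activity we want to measure, through a reaction that may barely occur at 5 mM azido-phenylalanine.

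If that were always a fixed fraction of the signal, it would cancel in the stored-to-fresh ratio. But the complete reaction can approach the lysate's translation limit while slower mischarging still rises with active enzyme. Fresh enzyme would then lose more to subtraction, flattering the damaged aliquots. Normalizing to uninterrupted eYFP cannot correct this, since that reporter needs no suppression.

What else could we omit? Leaving out the reporter misses readthrough, and leaving out the tRNA template misses charging by the lysate. Leaving out the synthetase preserves both. The purified protein should add negligible fluorescence, and because all aliquots share one buffer and lysate batch, one blank composition serves them all.

The default thus risks biasing survival with an enzyme-dependent background. We should subtract triplicate wells on each plate containing the full BY-2 reaction, 5 mM azido-phenylalanine, the suppressor tRNA template and the amber eYFP plasmid, with an equal volume of storage buffer replacing the synthetase. Since saturation could hide losses even with this blank, we should first run a short dilution series of fresh enzyme and lower the 2 µM dose if it lies on the plateau.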